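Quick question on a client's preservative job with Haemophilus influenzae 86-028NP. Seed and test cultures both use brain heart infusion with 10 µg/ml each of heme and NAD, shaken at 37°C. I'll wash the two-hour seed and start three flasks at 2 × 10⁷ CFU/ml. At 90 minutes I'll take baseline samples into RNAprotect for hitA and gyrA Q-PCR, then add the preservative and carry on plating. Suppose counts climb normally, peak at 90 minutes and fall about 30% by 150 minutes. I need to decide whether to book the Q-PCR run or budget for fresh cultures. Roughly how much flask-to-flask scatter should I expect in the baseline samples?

The fall after 90 minutes is what might make us distrust these cultures, so we should line it up against what each flask has been through. The decline starts when the preservative goes in, and the baseline samples are already in RNAprotect by then. Killing is the natural explanation, and nothing it does can reach back into those tubes.

Could the flasks have been about to stall anyway? From 2 × 10⁷ CFU/ml, 90 minutes allows perhaps two or three doublings, putting us around 10⁸, well below what shaken, supplemented brain heart infusion supports. Heme and NAD are ample, and counts climb normally up to sampling. We have no sign of a shared growth problem.

Since hitA responds to iron availability, we should also ask whether we're catching it halfway through an adjustment, when small timing differences would be magnified. But the seed and test flasks have the same medium, supplements and temperature, so there is no move from starvation to plenty. Washing may disturb the cells briefly, but they then get 90 minutes of growth. That also makes gyrA a reasonable reference, because all three flasks are in the same phase and none has met the preservative.

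That leaves ordinary differences in aeration, extraction, reverse transcription and pipetting. Raw Ct values might differ by half a cycle to a cycle, with normalisation removing much of that. Sharing one seed should keep the flasks closer than cultures grown on separate days, which suits a question about flask-to-flask scatter.

We should book the Q-PCR run, with no budget for fresh cultures. Expect a standard deviation of about 0.3 cycles in hitA normalised to gyrA, or roughly 20 to 25% in expression, with the three flasks usually within 1.5-fold of each other. The figure is an estimate, but we can be fairly confident the baselines will be usable.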